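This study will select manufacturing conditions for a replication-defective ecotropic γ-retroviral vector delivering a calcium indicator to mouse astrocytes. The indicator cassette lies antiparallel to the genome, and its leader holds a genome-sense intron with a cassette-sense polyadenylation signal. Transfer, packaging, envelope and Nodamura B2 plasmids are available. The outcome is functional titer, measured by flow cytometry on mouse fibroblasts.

The reference condition will exclude B2, since early termination already prevents double-stranded RNA and B2 may then reduce yield. As evidence is sparse, we will estimate its effect from at least three preparation pairs, substituting empty plasmid in controls. Titer will be positive fraction × cells seeded ÷ mL applied, using wells below 20% positive. We will report within-pair ratios and admit B2 only for a consistent gain. Low reference titers will prompt review of competing backbone splice sites and, should VSV-G be introduced, producer re-entry by spliced progeny.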